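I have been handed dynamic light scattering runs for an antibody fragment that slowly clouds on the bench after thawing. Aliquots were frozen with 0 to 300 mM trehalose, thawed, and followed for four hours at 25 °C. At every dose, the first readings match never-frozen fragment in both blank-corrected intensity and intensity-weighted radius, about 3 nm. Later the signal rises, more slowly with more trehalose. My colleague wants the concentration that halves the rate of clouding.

My first question is whether anything happened before the instrument started watching. Post-thaw rates become misleading when freezing has already driven protein into large aggregates. An additive can then flatten the trace just by stopping their growth, and the first readings would show raised intensity and large particles, often near a micron.

These samples all start with the intensity and radius of never-frozen fragment, including the one without trehalose. Large particles dominate scattering, so they would be conspicuous in an intensity-weighted result, and protein that had settled out would have taken its share of the signal with it. The clouding therefore develops during the recording, and an ordinary rate analysis answers the question.

1. I will use the traces with their matching trehalose blanks subtracted, since concentrated sugar scatters a little light itself. Radii need the viscosity appropriate to each dose.

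2. I will fit a straight line to the early rise in each trace, choosing the window by the same rule throughout. I will avoid late readings, when big particles may settle.

3. I will divide each slope, v, by the additive-free slope, v₀.

4. I will fit v/v₀ = 1/[1 + (L/L₅₀)^h], where L is the trehalose concentration, h is the steepness, and L₅₀ is the concentration that halves the rate.

5. I will inspect the residuals and check that the tested doses fall on both sides of L₅₀. If none halves the rate, I will report that the value exceeds 300 mM.

6. I will estimate uncertainty from independently thawed aliquots, requesting repeats if necessary.

Then I can send my colleague L₅₀ and its interval, described as the dose that halves the initial scattering rise for this fragment in this buffer at 25 °C. The scattering measurements are sufficient for that purpose.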